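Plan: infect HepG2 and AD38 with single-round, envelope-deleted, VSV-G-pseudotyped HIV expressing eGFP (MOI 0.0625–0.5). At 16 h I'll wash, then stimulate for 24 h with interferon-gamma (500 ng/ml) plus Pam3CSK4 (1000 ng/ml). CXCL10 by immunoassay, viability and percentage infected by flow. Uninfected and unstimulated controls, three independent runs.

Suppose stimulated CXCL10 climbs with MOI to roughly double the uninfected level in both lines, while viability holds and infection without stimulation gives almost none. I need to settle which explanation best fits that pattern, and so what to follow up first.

The best fit is that HIV infection amplifies the CXCL10 response to interferon-gamma plus Pam3CSK4, so I'll first ask which infection step is required. The effect tracks dose, needs stimulation and appears in both lines, so it doesn't require AD38's HBV.

Could eGFP stress explain it? At MOI 0.5, roughly 40% of cells at most are infected, so each would need about 3.5 times its usual output to double the total directly. Under two days of eGFP expression is unlikely to do that, especially with viability intact and almost no unstimulated CXCL10.

Next I'll infect with efavirenz or raltegravir present. If both abolish the increase, that points to integration or subsequent viral gene expression.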